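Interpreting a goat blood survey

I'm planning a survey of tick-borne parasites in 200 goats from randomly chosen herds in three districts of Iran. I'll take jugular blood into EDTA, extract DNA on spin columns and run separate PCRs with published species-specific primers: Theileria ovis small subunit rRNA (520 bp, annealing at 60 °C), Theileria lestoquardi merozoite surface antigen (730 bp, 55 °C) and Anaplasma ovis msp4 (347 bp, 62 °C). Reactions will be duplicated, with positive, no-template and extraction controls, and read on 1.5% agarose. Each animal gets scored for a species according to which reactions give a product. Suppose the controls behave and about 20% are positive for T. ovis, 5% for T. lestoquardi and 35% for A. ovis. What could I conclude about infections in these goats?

The first thing I'd ask is whether a band could belong to something else, since clean controls don't test specificity against relatives. The T. lestoquardi antigen gene has a close counterpart in T. annulata, and A. ovis msp4 resembles that of A. marginale. Both relatives are mainly cattle parasites, though, so they would have to be common in these goats and also amplify with primers designed to discriminate. Ribosomal genes are more conserved, but species-specific primers target their variable regions, and stray goat DNA products would rarely match the expected size. I could imagine an occasional misassignment, which matters most among the ten T. lestoquardi positives, but hardly enough to overturn the pattern. Sequencing a few products would be reasonable confirmation.

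I also wonder about carriers below the detection limit. Some may be missed, making these figures modest underestimates, but that doesn't undermine the positives.

So, counting bands of the expected size, I'd conclude that all three organisms circulate in the sampled herds, with detectable A. ovis infection in about 70 goats, T. ovis in 40 and T. lestoquardi in 10. Rough 95% intervals are 28 to 42%, 15 to 26% and 2 to 9%, and would be wider after allowing for herd clustering. Because the reactions are separate, goats positive in more than one can be scored as coinfected. These results describe infection, including symptomless carriage, in those districts at sampling, and don't by themselves establish disease.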